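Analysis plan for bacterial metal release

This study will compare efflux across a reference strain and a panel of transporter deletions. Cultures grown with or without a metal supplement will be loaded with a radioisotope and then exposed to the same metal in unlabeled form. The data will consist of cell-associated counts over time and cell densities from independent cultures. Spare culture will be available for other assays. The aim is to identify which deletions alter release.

Tracer flux equals total export flux multiplied by the labeled fraction of the exportable pool. A chase that floods cells with unlabeled metal lowers that fraction and may also inhibit them. Ranking strains at one high dose could therefore confuse differences in overload with differences in export.

Dose selection will follow measurement of every strain's half-inhibitory concentration for growth (IC50). No mutant will be assigned its parent's value, which may be over a hundred times higher. The starting chase will be about a tenth of the IC50, in large excess over tracer. At least two further doses and an unchased control will be included.

Total metal per cell will be measured by ICP-MS in parallel cultures before and after each chase. Every rate will be reported beside these totals and the ratio of chase concentration to IC50.

Continuing tracer uptake will be estimated as the fraction (Km + L)/(Km + L + U), using the uptake constant Km, tracer concentration L and chase concentration U. Where this is appreciable, rates will be described as net rates. A parallel 100 µM EDTA chase will suppress uptake without adding metal, although it may make little difference in starved cells.

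Each curve will be fitted to C(t) = C0 × exp(−kt). We will compare the initial rate k × C0, the constant k and the fraction retained, and flag any fitted C0 exceeding the measured load, since it inflates the rate.

A dose will be classed as overloading when label loss slows while total metal rises steeply. The primary comparison will then use a lower dose, and the slowdown will not be reported as reduced total export.

Evidence for this behavior is confined to zinc in one species and is clearest in replete, export-deficient cells. We will therefore test dose dependence separately for each strain and growth condition. These measurements will not distinguish inhibition, internal dilution and surface binding.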